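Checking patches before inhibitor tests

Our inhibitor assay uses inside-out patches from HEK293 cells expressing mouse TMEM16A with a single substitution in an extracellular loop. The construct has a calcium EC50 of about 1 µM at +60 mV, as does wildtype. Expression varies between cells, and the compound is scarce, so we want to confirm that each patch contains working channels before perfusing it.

Most people would apply high calcium first, and here that is correct. It misleads when binding-site mutations cripple calcium activation. Those mutants need an activator they affect less, such as millimolar cadmium, despite its weakness on wildtype. This construct has a normal EC50, so proceed as usual.

1. Record in calcium-free solution at +60 mV to establish the leak.
2. Apply 100 µM free calcium, which is saturating, and keep the exposure brief to limit rundown.
3. Wash, and accept patches whose current rose and returned to baseline, since reversibility distinguishes activation from a failing seal.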